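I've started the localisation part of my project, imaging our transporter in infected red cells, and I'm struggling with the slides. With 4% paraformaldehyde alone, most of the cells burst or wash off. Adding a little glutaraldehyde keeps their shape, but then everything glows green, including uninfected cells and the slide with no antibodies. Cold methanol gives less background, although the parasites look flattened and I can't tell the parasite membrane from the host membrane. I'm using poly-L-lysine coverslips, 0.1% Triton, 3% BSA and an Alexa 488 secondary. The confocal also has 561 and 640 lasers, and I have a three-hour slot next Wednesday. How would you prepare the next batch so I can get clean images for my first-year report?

Keep the paraformaldehyde, use only a trace of glutaraldehyde, quench it, and switch to an Alexa 647 secondary. The glow on your no-antibody slide is glutaraldehyde-induced autofluorescence, which is much weaker in far red.

Assuming this is Plasmodium, I'd prepare the cells in suspension, spinning at about 500 g for two minutes between steps:

1. Wash about 50 µl of packed cells in PBS, ideally at 5% parasitaemia or more and at the stage expressing your transporter.
2. Fix in 1 ml of fresh 4% paraformaldehyde with 0.0075% EM-grade glutaraldehyde in PBS for 30 minutes at room temperature. That is 3 µl of 25% stock per 10 ml.
3. Wash, permeabilise in 0.1% Triton for 10 minutes, and wash again.
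4. Quench with freshly dissolved sodium borohydride, 0.1 mg/ml in PBS, for 10 minutes. Leave the lids open because it releases hydrogen. Glycine at 0.1 M is a gentler but less effective substitute.
5. Wash, block in 3% BSA for an hour, and add primary overnight at 4°C.
6. Wash three times, add cross-adsorbed secondary at 1:1,000 for an hour, and wash three times again, including Hoechst in one wash.
7. Settle the cells on poly-L-lysine No. 1.5 coverslips and mount in antifade without letting them dry.

Include no-primary and uninfected controls, plus untagged parasites if you're detecting a tag. Use the 561 channel for a marker raised in another species, such as glycophorin A for the host membrane or EXP2 for the vacuole membrane. Confocal can't reliably separate the vacuole membrane from the parasite's own, but segmented schizonts help because the parasite membrane outlines each merozoite.

Try a small batch before Wednesday. If the background clears but your signal disappears, glutaraldehyde may be masking the epitope, so bring backup smears fixed for two minutes in cold 90:10 acetone:methanol. At the confocal, set exposure on your stained sample, keep it identical for controls, and collect sequential channels with brightfield.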